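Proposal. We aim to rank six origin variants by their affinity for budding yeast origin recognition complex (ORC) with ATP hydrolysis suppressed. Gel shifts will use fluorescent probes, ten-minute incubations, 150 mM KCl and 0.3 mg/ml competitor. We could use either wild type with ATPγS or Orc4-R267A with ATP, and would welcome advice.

Review. The second option assumes that an edited protein keeps everything except the targeted function. Because functions lean on common structures, they often go missing together. In bacterially made AMPK, an energy-sensing enzyme, replacing one cysteine also eliminates a phosphorylation that supports drug binding, for reasons still uncertain.

Here the accompanying loss is ATP-stimulated origin binding. Affinities would come out too low, and weaker variants could vanish from the ranking.

Choose wild type with ATPγS, which binds about as well as with ATP. Although R267A passes mild footprinting tests, under your conditions it forfeits a roughly sevenfold stimulation by ATP. Titrate wild type against each variant, and include ATP and nucleotide-free reactions with the unaltered origin as references on every gel.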